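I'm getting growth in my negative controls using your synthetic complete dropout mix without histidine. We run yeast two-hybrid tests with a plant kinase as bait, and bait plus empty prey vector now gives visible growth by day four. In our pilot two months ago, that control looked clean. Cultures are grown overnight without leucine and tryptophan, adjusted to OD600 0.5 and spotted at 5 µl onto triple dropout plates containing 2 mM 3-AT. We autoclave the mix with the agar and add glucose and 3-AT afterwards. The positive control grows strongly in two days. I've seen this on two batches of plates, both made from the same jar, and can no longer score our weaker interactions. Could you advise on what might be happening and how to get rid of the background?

The likeliest cause is weak HIS3 activation by your bait that 2 mM 3-AT no longer quite suppresses. Ageing 3-AT stock, addition to hot agar or a transformant expressing more bait could each tip the balance. Make fresh, filter-sterilised 3-AT, add it at about 55°C, and use fresh transformants.

Histidine carried over from the overnight medium and dense spots can also contribute. Wash the cells twice in sterile water, then spot at OD600 0.1 with two tenfold dilutions. Histidine contamination of the mix is less likely, but two batches from one jar cannot exclude it.

To separate these, pour plates with 0, 2, 5, 10 and 20 mM 3-AT. Spot three bait plus empty prey transformants, both empty vectors together, your positive control and a weak interactor. Also streak a tight histidine auxotroph without the reporter, such as BY4741, on the mix supplemented so that only histidine is missing. Sustained growth there implicates the medium, so try another jar and send us the lot number. Background confined to bait strains indicates autoactivation.

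Use the lowest 3-AT concentration that keeps the bait control clean, and score on a fixed day against that control on the same plate. If this also removes your weak interactions, try the ADE2 reporter if your strain has it, swap the kinase into the prey vector, or trim the activating region.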